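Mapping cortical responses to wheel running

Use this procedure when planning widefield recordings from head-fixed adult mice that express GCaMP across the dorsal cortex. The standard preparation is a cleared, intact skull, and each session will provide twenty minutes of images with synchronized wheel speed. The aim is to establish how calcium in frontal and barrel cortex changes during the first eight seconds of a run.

1. Budget for two or three GFP-only mice, because running makes even calcium-insensitive GFP brighten quickly and then dim slowly through cleared skull.

2. Fit glass windows where possible. They largely remove the brightening, although the dimming stays.

3. Match preparation, expression, optics and running between groups, and process them identically, so that the comparison is fair.

4. Overlay regional onset averages before and after correction to see what artifact remains.

5. Assess early and late periods separately, and assign a response to calcium only where it clearly exceeds the corrected GFP response.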